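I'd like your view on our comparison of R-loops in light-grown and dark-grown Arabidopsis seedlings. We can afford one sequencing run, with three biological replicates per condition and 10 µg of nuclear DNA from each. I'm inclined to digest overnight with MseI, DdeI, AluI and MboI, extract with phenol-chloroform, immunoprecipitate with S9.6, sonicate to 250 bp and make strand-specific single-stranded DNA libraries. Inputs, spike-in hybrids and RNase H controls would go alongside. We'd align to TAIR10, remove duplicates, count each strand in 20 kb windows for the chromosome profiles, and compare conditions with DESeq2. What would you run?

Most of this should work, but the digest and the duplicate removal may interact badly. In a genome that is about 36% GC, MseI cuts roughly every 100 bp and each of the other enzymes every 300 bp, giving a cut every 50 to 60 bp overall. The R-loops should largely survive, because these enzymes cut hybrids and single strands poorly. However, many recovered fragments will already be near or below 250 bp, so sonication will leave them intact, and independent molecules will share the same restriction ends.

A 20 kb window holds about 400 cut sites, only some of which flank an R-loop. Assuming 20 million reads per library across 6,000 windows, you would average around 1,700 reads per strand per window, with far more in enriched regions. Removing duplicates by position therefore risks capping the strongest signals and shrinking real differences between light and dark. How badly depends on how many fragments get sheared, which I can't predict. Paired ends would help only partly, since both ends can be fixed.

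Uneven cutting worries me less, because it largely averages out over 20 kb and is shared by both conditions. Those windows blend four or five genes, which is fine for chromosome profiles. Ten micrograms represents tens of millions of genome copies, so starting material is ample. Your RNase H controls address S9.6 specificity, and the spike-ins can supply DESeq2 size factors if R-loops shift globally, although defined spike-in fragments would be flattened most of all by positional deduplication.

I'd keep the digest, immunoprecipitation, controls and three replicates, and build the libraries with an adapter carrying a random molecular identifier of 8 to 10 bases, collapsing reads only when both position and identifier match. If your kit can't accommodate that, leave the duplicates in for counting, since some PCR noise should cost you less than a ceiling on the signal.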